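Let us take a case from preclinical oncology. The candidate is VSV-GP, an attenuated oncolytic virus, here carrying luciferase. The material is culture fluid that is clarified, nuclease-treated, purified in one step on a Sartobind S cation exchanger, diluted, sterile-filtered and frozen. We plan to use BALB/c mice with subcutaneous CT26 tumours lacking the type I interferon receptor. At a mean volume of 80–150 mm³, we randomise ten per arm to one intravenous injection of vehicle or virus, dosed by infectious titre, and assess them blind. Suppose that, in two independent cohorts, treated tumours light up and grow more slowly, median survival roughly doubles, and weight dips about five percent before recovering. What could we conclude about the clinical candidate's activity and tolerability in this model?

We have a randomised, blinded comparison that repeats in a second cohort, so chance and observer bias are poor explanations. The light tells us that virus given intravenously reached the tumours and expressed its genes there.

We might wonder whether a luciferase-carrying virus can speak for the clinical candidate. To mislead us, the reporter would have to create the benefit or hide substantial toxicity. An extra gene usually slows VSV only modestly, if at all, which would tend to understate efficacy, and it leaves the glycoprotein and interferon sensitivity that govern tropism and safety unchanged. Luciferase is also just one foreign antigen among several viral ones, and uninfected tumour cells lack it, so it is very unlikely to account for doubled survival.

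We can therefore conclude that a single intravenous dose of VSV-GP is active in this interferon-unresponsive CT26 model, where it infects tumours, slows their growth and roughly doubles median survival. At this dose it is well tolerated as judged by body weight, with only a mild, reversible loss of about five percent.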